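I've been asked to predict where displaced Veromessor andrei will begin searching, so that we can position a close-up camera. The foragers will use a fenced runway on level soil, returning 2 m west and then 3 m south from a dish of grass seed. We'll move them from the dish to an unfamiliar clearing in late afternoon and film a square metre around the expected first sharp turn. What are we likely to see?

This framing assumes that directed walking ends at the first change of heading, even though the accustomed trip has two headings. Where a route is made of successive runs, the end of one may only be the start of another. A narrow window around the junction shows the turn and hides its purpose.

The relative V. pergandei, displaced from a bent column, takes up the second bearing without help from pheromone or familiar views. Its own record of distance and direction probably supplies the cue. If andrei is similar, which I can only suspect, our ants will walk west, turn south and leave the frame. We'd be describing a scrap of homeward travel as search and missing the real thing. Nor can I count on a turn at 2 m. The pergandei figure of roughly 40–80% would put it at 0.8–1.6 m.

I'll ask for wide-angle recordings of five minutes per ant before we fix the close-up camera. I'll mark turns larger than 60° that hold for at least 20 cm, then test each following segment for directedness across ants with the Rayleigh statistic. If they are retracing, the second segments should cluster, with a 95% confidence interval that takes in south, regardless of how soon they begin. In that case, the camera goes at the later turn where the headings stop agreeing.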